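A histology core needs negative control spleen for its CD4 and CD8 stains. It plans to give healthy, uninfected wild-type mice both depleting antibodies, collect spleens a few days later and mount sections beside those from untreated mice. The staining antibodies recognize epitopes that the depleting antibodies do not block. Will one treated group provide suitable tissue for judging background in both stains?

Start with what produces the measurement. For either stain, observed signal equals signal from cells bearing the marker plus background. Removing those cells drives the first term toward zero, so what remains estimates background. Removing the other subset as well does not alter that reasoning.

Survival during infection obeys no such sum, because it reflects the whole animal's response. In mice without the type I interferon receptor that have a usually survivable Crimean-Congo hemorrhagic fever virus infection, depleting both subsets gives better survival than depleting either one. The effect of one removal therefore cannot be deduced from the effect of two. That ordering differs between labs and models, so an infection study should check it with single depletions and follow weight and late clearance too.

Here the mice are uninfected, and no disease outcome is being interpreted. The only requirement is that the target cells are gone, which flow cytometry on a piece of each spleen can confirm. Use the one combined group, verify depletion and cut the control sections as planned.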